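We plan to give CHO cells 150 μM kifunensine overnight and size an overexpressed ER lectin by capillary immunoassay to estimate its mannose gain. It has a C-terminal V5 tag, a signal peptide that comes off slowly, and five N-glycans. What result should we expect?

You are relying on size alone, and molecules that travel together are easily all taken for the intended one. In replication assays, DNA copies that restarted past damage share a band with other copies that unexpectedly survive cutting, so restart is overestimated.

Expect a small increase. Mannose could add 0.8–3.2 kDa, but a retained signal peptide could add roughly 2–4 kDa and inflate your estimate.

With EDEM1, a shift after prolonged kifunensine survives N-glycan removal, perhaps because signal cleavage is delayed. Whether your lectin does this is unknown, so even the predicted increase won't identify a glycan change. Run denatured control and treated lysates together, each with and without PNGase F, and verify complete digestion. If the digested peaks coincide, assign the shift to N-glycans. Otherwise, assign them only the portion that digestion removes.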